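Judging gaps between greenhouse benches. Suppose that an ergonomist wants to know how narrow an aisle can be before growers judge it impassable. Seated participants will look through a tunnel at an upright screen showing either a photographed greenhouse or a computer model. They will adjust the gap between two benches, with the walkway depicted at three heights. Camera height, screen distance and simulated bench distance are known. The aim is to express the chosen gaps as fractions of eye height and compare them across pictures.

It is tempting to take eye height as camera height minus the rise of the walkway. This treats the vanishing point as the viewer's eye level. In screen scenes seen through a tunnel, however, perceived eye level can sit well above or below that point, and it climbs when the floor is raised. The error can have opposite signs in different pictures, so a common correction is unsafe.

Measure the height for every participant, picture and walkway level. Once the gap judgments are finished, leave the seating unchanged and fix the gap at 90 cm. Ask the participant to move a thin horizontal line to eye level six to ten times per condition, starting equally often from the top and bottom. Shuffle the pictures, and include a blank screen to expose bias unrelated to them.

Let h be the on-screen height of the mean setting above the foot of the gap in that condition. Subjective eye height is H = hD/d, where D is the simulated gap distance and d is the screen distance.

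Report judged width divided by H alongside width divided by geometric height, comparing conditions within participants with confidence intervals.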